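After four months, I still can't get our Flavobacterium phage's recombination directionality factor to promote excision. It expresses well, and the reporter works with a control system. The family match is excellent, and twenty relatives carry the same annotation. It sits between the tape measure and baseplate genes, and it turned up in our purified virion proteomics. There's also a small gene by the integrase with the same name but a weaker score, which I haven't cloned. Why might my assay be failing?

You've most likely cloned a misannotated tail protein, and the small gene beside the integrase is the real directionality factor. A position between tape measure and baseplate, plus presence in virions, points strongly to a structural role, perhaps as the distal tail protein. Twenty relatives can inherit one wrong label, and an excellent match only shows family membership. Real directionality factors are small and divergent, so they often score weakly.

Clone the small gene now, checking its start codon and giving it a good ribosome binding site and no tag. Test it with your integrase alongside integrase alone and your current construct, and read out by PCR across the excision junction as well as by reporter. Meanwhile, run both proteins through HHpred, or AlphaFold and Foldseek. A tail fold in yours and a winged helix in the small one would largely settle it, though partners of serine integrases vary more.

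If the small gene also fails, check the parts your control system doesn't test. The substrate needs this phage's attL and attR, correctly oriented and with enough flanking DNA for the arm sites, roughly 250 bases each side for a tyrosine integrase. Confirm that the integrase works on attP and attB. If you're using E. coli, temperature or a missing host factor could matter, so try 20 to 25 °C, then move to Flavobacterium.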